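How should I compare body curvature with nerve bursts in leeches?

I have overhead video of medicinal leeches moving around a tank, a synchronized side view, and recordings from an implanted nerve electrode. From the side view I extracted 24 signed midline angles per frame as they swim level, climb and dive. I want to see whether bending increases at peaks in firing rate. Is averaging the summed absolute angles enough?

It may not be. If steering weakens as undulation strengthens, the sum can stay flat, and signed or phase analyses may also show nothing.

Run PCA on pooled postures, including climbs and dives. Reconstruct each frame from components one and two, and keep the whole residual as steering. Take each part's summed absolute angles, then average the two amplitudes separately around firing peaks during forward swimming.

This idea rests on limited evidence from crawling nematodes, so first confirm that your reconstruction shows travelling waves and your residual grows when the path curves.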